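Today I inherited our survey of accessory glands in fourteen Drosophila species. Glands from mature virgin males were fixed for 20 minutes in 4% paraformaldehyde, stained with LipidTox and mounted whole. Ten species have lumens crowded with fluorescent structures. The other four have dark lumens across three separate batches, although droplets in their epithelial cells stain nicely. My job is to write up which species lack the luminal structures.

Those epithelial droplets tempt me to trust the negatives, but they only tell me that dye reached the wall. Did it get through? Identical processing cannot guarantee that across species, and three batches would meet the same obstacle three times. I am marking all four as unknown.

Before writing, I need to puncture newly fixed glands from each, plus a bright species as a handling control, and repeat the LipidTox stain. I will confirm by transmitted light that secretion is still inside, then look near the opening. Stained structures there would mean that the trait is present and access was probably restricted.

Two supporting checks belong in the same session. Differential interference contrast (DIC) will show whether unstained globules fill the lumen. LysoTracker Deep Red, at 1:100 for an hour, will test for a failure peculiar to LipidTox, though it is not lipid-specific.

I will write "no detectable neutral lipid structures" only where exposed secretion is negative with both dyes and DIC shows nothing comparable to the positives. Mixed results stay unknown.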